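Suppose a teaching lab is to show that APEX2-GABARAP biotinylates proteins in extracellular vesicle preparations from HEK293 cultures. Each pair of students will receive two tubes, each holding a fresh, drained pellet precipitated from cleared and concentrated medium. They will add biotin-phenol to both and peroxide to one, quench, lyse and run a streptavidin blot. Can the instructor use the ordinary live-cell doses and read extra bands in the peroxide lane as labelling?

Work forward from what makes a band. APEX2 uses H2O2 to turn biotin-phenol into short-lived radicals, which attach to nearby proteins. A lane therefore shows naturally biotinylated proteins plus whatever was tagged during the pulse. Omitting peroxide leaves the first contribution, so at equal loading:

labelling signal = signal with peroxide − signal without peroxide.

For that difference to be visible, enough reagent must reach the enzyme and enough radicals must reach proteins. When the reagents are added to conditioned medium over these cells, the cells are labelled but the vesicles show no detectable difference. Dilution of the tiny vesicles is one possible reason, and loss of reagents or radicals to serum, medium or cells is another.

Now apply this to the students' tubes. Their vesicles are already packed together, and the cells and bulk medium are gone before any reagent is added. Neither explanation applies, and such pellets give visible biotinylation.

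The instructor should run the practical as written, with ordinary live-cell doses, and read the extra bands as APEX2 labelling.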